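Thirteen mostly hydrophobic residues lie at the membrane end of the extracellular region of the receptor CD19. The annotation includes them, so a construct for display on yeast naturally does too. Yet they sharply reduce display and recognition by fold-sensitive antibodies, probably by promoting aggregation. Trimming them gives a partial rescue.

The general point is that a boundary can describe a protein correctly and still enclose something that defeats the experiment.

**Worked case**

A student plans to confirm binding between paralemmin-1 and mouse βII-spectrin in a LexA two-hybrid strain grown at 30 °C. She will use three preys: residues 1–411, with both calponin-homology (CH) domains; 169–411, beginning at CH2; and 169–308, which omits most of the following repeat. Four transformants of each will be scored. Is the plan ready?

All three constructs keep one annotated unit entire, so any suppressive segment within it will depress the whole panel. CH2 corresponds to the receptor's extracellular region, and its first helix to the troublesome end. The longest prey will be negative, the second weak and the third only partly improved. She would take a strong two-hybrid interaction for a marginal one.

The comparison is imperfect in a useful way. The receptor is helped by trimming outside its fold, whereas this helix belongs to the fold and probably acts by masking a binding site. Tidier domain boundaries will not remove it.

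She should add a prey that deliberately starts inside CH2. Removing CH1 is not enough, but 185–411, lacking the helix too, supports growth at 100 mM 3-aminotriazole. She should compare it with 169–411 across 0–200 mM, including 1, 2, 5 and 10 mM, and test an equivalently truncated paralogue to check that the opened fold is not simply sticky.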